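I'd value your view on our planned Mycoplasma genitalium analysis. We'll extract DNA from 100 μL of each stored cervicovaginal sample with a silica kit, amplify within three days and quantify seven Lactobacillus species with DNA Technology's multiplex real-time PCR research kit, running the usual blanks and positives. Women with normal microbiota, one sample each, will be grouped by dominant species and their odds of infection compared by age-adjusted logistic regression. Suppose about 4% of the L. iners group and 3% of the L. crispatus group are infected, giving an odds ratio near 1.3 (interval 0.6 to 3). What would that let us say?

You could say that you found no clear difference in M. genitalium infection between L. iners- and L. crispatus-dominated normal microbiota, though you couldn't call them equivalent. The interval runs from 40% lower odds to three times the odds with L. iners. Against a 3% baseline, that is roughly 2% to 8% infected, so both no effect and a worthwhile difference remain possible.

Could the kit be blurring a real difference by confusing species? It would have to put a substantial share of women in the wrong group. These two species are readily distinguished by sequence, and the dominant one usually outnumbers the other many times over, so slight cross-reaction would rarely change the ranking. A few misassigned mixed samples would barely move an odds ratio of 1.3, so I wouldn't let that affect the interpretation.

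The interval is wide because infections are few, roughly a dozen per group judging from its width. I'd report the counts, the age-adjusted odds ratio and its interval, and conclude that no association was detected, although up to a threefold increase in odds cannot be excluded.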